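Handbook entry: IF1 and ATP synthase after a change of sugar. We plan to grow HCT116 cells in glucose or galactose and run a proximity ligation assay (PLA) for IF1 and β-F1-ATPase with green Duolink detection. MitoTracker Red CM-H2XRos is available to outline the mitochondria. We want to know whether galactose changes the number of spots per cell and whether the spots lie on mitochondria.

Bench experience with this system is that cells loaded with MitoTracker show fewer spots, by an unknown amount. The dye may hinder amplification, although comparing single planes with whole-cell projections could explain some or all of the drop. Separating the readouts is a workable precaution in either case, without being proven to improve counts.

1. Seed a counting set and a localization set in parallel for each sugar, so that both share a culture history.
2. Add dye-free controls that omit a primary antibody and, ideally, cells lacking IF1. These define the background.
3. Give only the localization set 500 nM MitoTracker Red CM-H2XRos for 30 minutes while the cells are alive. Enough spots remain to show position.
4. Fix both sets in 4% paraformaldehyde and permeabilize with 0.1% Triton X-100. Take them together through blocking, overnight primary antibodies, PLUS and MINUS probes, ligation and amplification, so that handling is matched. Mount with DAPI.
5. Collect whole-cell z-stacks of the dye-free set and make maximum projections, because one plane misses spots above and below it.
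6. Choose one threshold from the negative controls and apply it throughout. Divide total spots by nuclei to obtain spots per cell.
7. Overlay spots on mitochondria in single planes of the stained set. Projections would merge objects at different depths and create false overlap.
8. Measure mitochondrial content, since more mitochondria can mean more spots. Use MitoTracker volume, or immunostained area if the sugars give different membrane potentials, on which dye uptake depends. If content differs, also report mean spots per cell divided by mean content per cell.

Take the glucose and galactose counts from the dye-free projections, and use the stained planes to show where the spots lie.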